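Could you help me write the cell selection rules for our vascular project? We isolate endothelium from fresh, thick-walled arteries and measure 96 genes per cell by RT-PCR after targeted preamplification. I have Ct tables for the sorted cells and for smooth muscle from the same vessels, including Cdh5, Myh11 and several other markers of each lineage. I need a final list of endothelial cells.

Base your rule on how much Myh11 each cell has. Real endothelium may be weakly positive throughout, so demanding absence could discard it all. Support for this is thin and comes from mouse aorta, so first compare your two Myh11 distributions. If candidates show widespread traces, clearly separated from muscle, start with a boundary halfway between the median Cts, checking that it lies in the gap. Accept Cdh5-positive cells with higher Myh11 Cts or no signal. Verify them independently: Gpr116 and Eltd1 should generally be present, and the muscle genes Lgr6 and Mrgprf low or absent.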